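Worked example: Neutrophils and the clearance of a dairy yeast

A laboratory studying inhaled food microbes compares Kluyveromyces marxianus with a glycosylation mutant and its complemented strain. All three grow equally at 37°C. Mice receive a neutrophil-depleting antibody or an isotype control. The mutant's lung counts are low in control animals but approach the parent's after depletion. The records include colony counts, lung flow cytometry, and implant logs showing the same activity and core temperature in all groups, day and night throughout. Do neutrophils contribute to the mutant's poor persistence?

The usual approach is to confirm growth at 37°C and attribute rescue to lost immunity, which can mislead if the treatment also cools the host. Healthy mice approach 38°C at night, enough to arrest some mutants that look normal at 37°C. Cyclophosphamide, for example, can lower core temperature by about a degree and might rescue such a strain by cooling alone.

Here the implant logs settle that concern. Depleted and control mice had the same temperatures, including during the nightly peak. Whatever the mutant's heat tolerance, cooling cannot explain the difference between these groups. No warming experiment is needed, and the standard analysis applies.

1. Confirm from the flow cytometry that lung neutrophils stayed depleted over the sampling period. Identify them with markers that the depleting antibody does not mask.

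2. Check that the complemented strain persists like the parent in control mice. This ties the defect to the intended mutation.

3. Convert each animal's lung burden to log10 colony-forming units, noting any counts below the detection limit.

4. Within each treatment, calculate the deficit as mean log10 parent burden minus mean log10 mutant burden. Including the parent matters because depletion may help both strains.

5. Subtract the deficit in depleted mice from the deficit in controls. A positive value means that depletion benefited the mutant more than the parent.

6. Fit a model of log10 burden with strain, treatment and their interaction. Report the interaction with its confidence interval, treating each mouse as one replicate.

If depletion worked and the deficit clearly shrinks, conclude that the data support a role for neutrophils in the mutant's poor persistence. Any remaining deficit could reflect surviving neutrophils, other defenses or an intrinsic weakness of the strain. It does not undo the evidence that neutrophils contribute.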